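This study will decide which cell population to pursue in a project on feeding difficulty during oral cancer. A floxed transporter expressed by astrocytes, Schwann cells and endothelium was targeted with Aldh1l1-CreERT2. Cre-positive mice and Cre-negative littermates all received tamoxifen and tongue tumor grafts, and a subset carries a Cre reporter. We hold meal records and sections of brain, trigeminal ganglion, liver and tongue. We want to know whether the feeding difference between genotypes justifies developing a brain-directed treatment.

The treatment decision depends on where the transporter was lost, so tongue nerves will be analyzed first. Treating genotype as an astrocyte-only manipulation would overlook that Aldh1l1 is present in S100-positive Schwann cells of tumor-bearing tongue and that this driver can deplete a floxed protein in tongue nerves. We predict lower nerve staining in Cre-positive mice. Support comes from immunostaining of one target and gives neither an effect size nor a recombination rate.

1. We will co-stain tongue for Aldh1l1 and S100. In reporter carriers, we will score the proportion of SOX10-positive nerve cells that are labeled, because the transgene may not follow the endogenous gene.

2. We will use cell markers in control sections to apportion transporter signal among glia, axons and vessels. The remaining fraction will be roughly projected as 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share, r is the fraction of those cells losing both alleles, t is time since deletion, and h is protein half-life. Reporter labeling is only a guide to r. Residual staining is expected even with successful deletion.

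3. A blinded analyst will trace nerves using S100, ensuring that depleted bundles are included. Background-subtracted transporter intensity in the glial area will be reduced to one average per mouse. We will report the genotype difference with its confidence interval.

4. If no decrease appears, we will confirm induction in brain and assay microdissected nerve for the recombined allele before describing Schwann cells as unaffected.

5. We will examine ganglionic glia and liver as further sites where deletion could influence feeding.

The feeding difference will be attributed to deletion in cells reached by the driver. Brain-directed development will proceed only if local deletion in brain astrocytes, or a suitable second driver, reproduces it. Loss in tongue nerves will also prompt a test with a Schwann cell driver.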